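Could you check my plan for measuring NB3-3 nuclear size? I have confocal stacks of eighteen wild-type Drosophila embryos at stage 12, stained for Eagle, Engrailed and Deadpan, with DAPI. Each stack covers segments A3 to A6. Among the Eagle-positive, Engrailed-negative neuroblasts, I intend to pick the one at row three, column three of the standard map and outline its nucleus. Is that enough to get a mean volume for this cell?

Yes, your staining and the standard map are enough. Picking NB3-3 by position goes wrong in the thorax, where an additional Eagle-positive neuroblast, provisionally called NB3-4, occupies that spot and has to be distinguished by its Msh expression. Your stacks cover wild-type A3 to A6, which lack that cell, so go ahead as planned.

1. Find the Eagle-positive cells in each hemisegment, using Deadpan to separate neuroblasts from their progeny.
2. Set aside the posterior, Engrailed-positive cells, which belong to NB6-4 and NB7-3.
3. Of the two remaining neuroblasts, take the one at row three, column three as NB3-3. The one anterolateral to it is NB2-4.
4. Outline the nucleus in every optical section, sum the areas and multiply by the section spacing. Leave out mitotic cells and nuclei cut off by the edge of the stack.
5. Average the volumes within each embryo, then report the mean and spread across embryos.

Describe the result as the nuclear volume of NB3-3 in A3 to A6 at stage 12.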